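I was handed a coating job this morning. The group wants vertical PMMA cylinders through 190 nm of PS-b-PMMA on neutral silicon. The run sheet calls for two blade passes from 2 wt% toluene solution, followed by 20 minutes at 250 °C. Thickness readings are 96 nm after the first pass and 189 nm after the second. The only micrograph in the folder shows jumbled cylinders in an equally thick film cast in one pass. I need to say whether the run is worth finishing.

My first impulse is to reject the run on that micrograph, but it may be the wrong reference. The thickness nearly doubled, so the lower coat probably survived. If each coat develops domains before they intermix, those domains will slow further mixing, and twenty minutes may preserve whatever the thin layers chose.

What I most need, then, is an annealed film of about 95 nm. If its cylinders are vertical, I will predict two upright arrays that come into register and fuse. If they are not, I have little reason to expect stacking to help, since it does not always favor vertical order.

I should hold this loosely. The separate ordering has been inferred rather than observed, and my upper coat sits on polymer instead of treated silicon.

I will quench stacks and equally thick single coats below the glass transition after about 5, 60, 300 and 1200 seconds. Then I will infiltrate the PMMA with alumina, remove the polymer and compare cleaved edges. Finding no seam would not rule out a layering effect. I will approve the run if the stack has continuous upright columns at 1200 seconds.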